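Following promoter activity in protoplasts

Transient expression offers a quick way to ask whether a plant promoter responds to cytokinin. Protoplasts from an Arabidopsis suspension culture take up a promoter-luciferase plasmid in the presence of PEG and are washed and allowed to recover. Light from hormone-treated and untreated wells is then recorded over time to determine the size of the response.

Limit recovery to about 6 hours, then add luciferin, record an hour of baseline, and apply cytokinin. Waiting overnight yields more light but can conceal most of the induction, probably because luciferase accumulates before any hormone arrives. Endogenous genes remain inducible. For hormone-dependent signal S over background B, the measured induction is 1 + S/B, so growing background flattens it even after baseline normalization. Evidence for this interval is limited to one suspension culture. In new material, compare treated-mock separation after 4, 6 and 8 hours and overnight.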